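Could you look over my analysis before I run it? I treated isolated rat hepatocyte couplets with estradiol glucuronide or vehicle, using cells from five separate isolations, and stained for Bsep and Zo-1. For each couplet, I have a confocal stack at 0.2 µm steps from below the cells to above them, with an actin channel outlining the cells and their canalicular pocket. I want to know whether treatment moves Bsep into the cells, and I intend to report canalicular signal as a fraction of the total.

The inside/total fraction is the usual measure, and it can understate retrieval when it comes from one thin plane across a canaliculus. The likely reason is that the plane may catch microvilli or open lumen, so a dim interior need not mean lost transporter. With such images, I would omit the center and divide the signal at the Zo-1 peaks by nearby cytoplasmic signal.

Your stacks, however, cover each couplet from bottom to top. Membrane missed by one plane is recorded in another, so a sum over the volume does not depend on where a slice happened to fall. Go ahead with your fraction.

Outline the pocket, including its membrane, in three dimensions using actin and Zo-1, with Bsep and the treatment labels hidden. Check for saturation and subtract background. Then divide the summed Bsep in that volume by the summed Bsep in the whole couplet. Use sums, since mean brightness changes when the pocket swells or shrinks. Average the couplets for each condition within each isolation, and compare the five pairs. A lower fraction supports internalization.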